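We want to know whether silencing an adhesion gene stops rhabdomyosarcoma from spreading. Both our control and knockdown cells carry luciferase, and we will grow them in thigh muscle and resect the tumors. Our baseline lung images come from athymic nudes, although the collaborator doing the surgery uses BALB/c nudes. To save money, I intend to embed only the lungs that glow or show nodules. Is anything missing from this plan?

Your baseline comes from a different host, so the lungs you intend to discard may hold the answer. Switching nude strains can shrink metastases below the reach of both camera and eye without evidently changing how many animals carry them. Control and knockdown lungs would then look equally clean, whatever the gene does.

Budget for embedding everything, and make histology your main readout. First ask your collaborator to run about ten mice with control cells, resecting at the volume you used before. Slower growth to that volume hints at smaller deposits.

Image each lung, fix it, and examine evenly spaced H&E sections for the presence, number and size of foci. Stain uncertain ones for a human tumor marker, and recut negative blocks, tightening the spacing if more turn up. Size the experiment from the histological rate. Detecting 60% against 20% requires about 23 evaluable mice per group.

Experience with this strain effect is limited and differs between laboratories, so count how many of your histology-positive lungs glowed before trusting imaging.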